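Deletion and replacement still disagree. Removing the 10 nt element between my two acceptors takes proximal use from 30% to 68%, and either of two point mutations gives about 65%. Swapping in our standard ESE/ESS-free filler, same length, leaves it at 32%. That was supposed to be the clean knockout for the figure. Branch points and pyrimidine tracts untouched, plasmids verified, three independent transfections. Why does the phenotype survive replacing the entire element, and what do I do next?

Most likely your filler is acting as a silencer here, either by itself or through a motif formed at its junctions. Being ESE/ESS-free doesn't rule out intronic regulatory motifs. These are short and numerous enough to fit easily in 10 nt, and between competing acceptors they tend to suppress the proximal site, so you may have swapped one silencer for another. The deletion and both point mutants agree, and the point mutants preserve spacing, so the evidence for your element remains good.

I'd consider these explanations, in this order.

1. The filler supplies its own repression. Scan it with about 10 nt of flank on each side, looking for conserved intronic elements, hnRNP motifs and any new AG that could compete as an acceptor. Most other fillers should then give about 65%.
2. The element works through RNA structure, which the filler happens to preserve or replace. Fold all five versions with their surrounding sequence. If a stem tracks with low proximal use, test it by disrupting it and restoring it with compensatory changes.
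3. The original element is inert, with the deletion acting through spacing and both point mutations creating enhancers. That needs more coincidences, but check whether the mutants gain an SR protein motif. In this case, unrelated fillers should mostly stay near 30%.

Next, make about six unrelated 10 nt replacements with differing base composition, each screened for exonic and intronic motifs in its final context. You need several because some shift splicing without a recognized motif. Add the double point mutant and a version of the current filler with any suspect motif broken. Run these in triplicate beside wild type, the deletion and the original filler. Also sequence the RT-PCR products from the filler construct, because a new acceptor a few bases away can pass for the expected band.

If most of the new replacements give 65 to 70%, you have your knockout. If they stay low or scatter widely, mutate the element base by base, and try a steric-blocking oligo on the wild type if it can sit clear of both acceptors' signals.

For the figure, lead with the point mutants and deletion, and report the original filler alongside all the new ones. Recheck any other experiments that use it as their neutral baseline, since it could make real silencers look inactive and inert inserts look like enhancers.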